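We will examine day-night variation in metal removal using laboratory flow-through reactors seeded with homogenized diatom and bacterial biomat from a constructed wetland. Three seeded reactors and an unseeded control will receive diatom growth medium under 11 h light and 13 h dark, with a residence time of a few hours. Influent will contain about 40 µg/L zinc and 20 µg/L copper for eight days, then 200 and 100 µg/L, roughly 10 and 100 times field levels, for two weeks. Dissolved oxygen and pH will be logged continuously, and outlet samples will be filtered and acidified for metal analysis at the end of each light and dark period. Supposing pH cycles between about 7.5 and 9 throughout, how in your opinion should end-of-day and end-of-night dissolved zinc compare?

The detail that stands out is the second dosing stage, particularly the 100 µg/L of copper. That concentration can inhibit sensitive diatoms, and two weeks is long enough for tolerant organisms to gain ground, so the final mat may differ from the one collected in the wetland.

For this to change the day–night comparison, however, the metals would have to suppress photosynthesis enough to flatten the pH cycle. You have specified that pH keeps moving between about 7.5 and 9 throughout, which means that the mat is still drawing down carbon dioxide strongly each day. A shift in species would not reverse the chemistry either, because tolerant cells, dead cells and extracellular polymers all carry similar pH-sensitive binding groups. Complexation by the mat and medium will also keep free copper well below the total added. The high dose therefore does not alter the expected pattern.

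Dissolved zinc should be lower at the end of the day and higher at the end of the night. Near pH 9, deprotonated organic and mineral surfaces bind zinc strongly, and incorporation into carbonates may add to removal. As respiration brings the pH back towards 7.5, binding weakens, so less incoming zinc is captured and some of the daytime store is released. With a residence time of only a few hours, the reactor flushes several times in each period, and your two sampling points should capture the contrast well.

I would expect the same ordering at both doses, probably with a larger absolute gap at 200 µg/L. Its exact size will depend on the amount of biomass and on complexing agents in the medium. Night-time outlet zinc could even briefly exceed the inlet value if release is strong, while the unseeded control should stay near the inlet concentration with little daily variation.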